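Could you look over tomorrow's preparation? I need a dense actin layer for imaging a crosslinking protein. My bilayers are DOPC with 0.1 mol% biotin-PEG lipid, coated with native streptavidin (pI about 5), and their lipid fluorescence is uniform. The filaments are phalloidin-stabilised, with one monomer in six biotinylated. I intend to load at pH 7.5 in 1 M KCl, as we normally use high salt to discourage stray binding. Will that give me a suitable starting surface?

Your buffer is a good choice. Loading in high salt causes trouble with avidin, whose positive charge would otherwise pull negative filaments within binding distance. Your native streptavidin is negatively charged at pH 7.5, so there is no such attraction to lose. Salt actually helps here by screening the repulsion between linker and actin.

Proceed with your normal preparation.

1. Wash away free streptavidin so that it cannot crosslink filaments in solution.
2. Using a cut tip, bring the chamber to roughly 10–100 nM actin in your 1 M KCl buffer. Keeping it dilute limits tangles.
3. Give each addition about ten minutes, and stop when the layer gets no denser. Expect to need two to five additions.
4. Flush with five to ten chamber volumes of that buffer.
5. Confirm that filaments form stationary lines in TIRF, and use widefield to spot loose ends.

Include your routine specificity control with unbiotinylated actin. Once you have exchanged into imaging buffer and confirmed that the layer remains, add the crosslinker.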